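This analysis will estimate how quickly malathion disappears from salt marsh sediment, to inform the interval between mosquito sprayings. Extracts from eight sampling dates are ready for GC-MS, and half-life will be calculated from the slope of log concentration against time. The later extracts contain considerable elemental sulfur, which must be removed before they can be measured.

All extracts will be refrigerated overnight over 10–40 mesh copper, added until it stops blackening. Beforehand, the granules will be activated with concentrated hydrochloric acid and rinsed in ultrapure water, methanol and dichloromethane, three times each. We anticipate losing only about 10–20%. Correcting sulfur-rich samples for the heavy losses associated with copper powder would inflate late concentrations and lengthen the half-life. Because our expectation comes only from solvent, we will measure net spike recovery in early and late extracts and divide by the corresponding fractions before fitting.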